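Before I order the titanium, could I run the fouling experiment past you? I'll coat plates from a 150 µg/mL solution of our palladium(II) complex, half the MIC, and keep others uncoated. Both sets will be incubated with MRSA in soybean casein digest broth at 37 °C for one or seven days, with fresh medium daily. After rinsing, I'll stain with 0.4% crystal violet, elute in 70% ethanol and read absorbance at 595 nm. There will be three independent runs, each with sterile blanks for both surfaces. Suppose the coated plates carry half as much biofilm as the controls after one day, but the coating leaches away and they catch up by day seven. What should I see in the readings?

I'm asking what, besides biofilm, could make the two surfaces give different colour. The coating might bind crystal violet or release something that absorbs at 595 nm. But your coated sterile blanks cover that, provided they get the same incubation and medium changes, so that they leach alongside the samples. Bacteria could alter the leaching slightly, but such a thin deposit should hold little dye compared with an MRSA biofilm. To hide the effect, the mismatch would need to equal half the control signal, which seems unlikely.

I also wonder about the top of the reading range. A week-old biofilm can give a very dark eluate, and two off-scale samples would look equal whatever their biomass. Diluting anything above roughly 1.5 absorbance units solves that. Incomplete elution in ethanol should affect both sets in similar proportion.

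So, after subtracting each surface's own blank, I expect the coated plates to read about half the controls on day one, perhaps 0.4 against 0.8 as an illustration. The raw ratio will be somewhat closer to one because of background. By day seven, both should read about the same, probably higher than on day one. That would show the protection fading, although absorbance alone would not identify leaching as the cause.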